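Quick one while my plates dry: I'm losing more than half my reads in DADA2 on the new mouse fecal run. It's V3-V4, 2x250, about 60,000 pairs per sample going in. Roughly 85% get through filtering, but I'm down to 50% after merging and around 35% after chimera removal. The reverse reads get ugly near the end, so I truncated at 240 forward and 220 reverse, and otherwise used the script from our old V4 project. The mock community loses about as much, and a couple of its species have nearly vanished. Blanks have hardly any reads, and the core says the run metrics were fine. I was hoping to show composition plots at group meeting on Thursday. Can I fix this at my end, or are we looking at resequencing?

You can very likely fix this yourself. Your truncation leaves 460 bases, but longer V3-V4 amplicons are about 465 with primers, and DADA2 needs 12 overlapping, so those taxa fail to merge. The chimera losses suggest your V4 script also leaves primers on.

Remove the correct V3-V4 primers with cutadapt, then use truncLen=0 and maxEE=c(2,5), and relearn the errors. Remove any V4 length filter or V4-only classifier too.

Try the mock and a few samples first. The missing species should return, with most merged reads surviving chimera removal. If the reverse tails still spoil merging, use forward reads alone, which are adequate for broadly genus-level plots by Thursday. Don't present the current table, since it's biased against longer amplicons.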